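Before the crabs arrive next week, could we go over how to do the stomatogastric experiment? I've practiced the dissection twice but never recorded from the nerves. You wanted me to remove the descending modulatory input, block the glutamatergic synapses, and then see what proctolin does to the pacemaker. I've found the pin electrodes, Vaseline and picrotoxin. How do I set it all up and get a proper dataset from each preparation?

Run each preparation through intact, decentralized, picrotoxin, proctolin and washout conditions, so it serves as its own control.

Pin the nervous system in Sylgard with the commissural ganglia attached, desheath the stomatogastric ganglion, and superfuse at a steady 11 to 12°C. Build Vaseline wells around the lvn, pdn and, ideally, pyn, with one pin inside each and one outside, feeding a differential amplifier. The pdn is your pacemaker readout. Small spikes usually mean a leaky well, so check that each holds saline.

Record 20 minutes intact. Then fill a well around desheathed stn with 750 mM sucrose containing 1 µM TTX, or cut the nerve. Wait a consistent 30 to 60 minutes for the rhythm to slow or stop. If it doesn't change, suspect the block.

Add 10 µM picrotoxin for 20 to 30 minutes, which removes LP feedback onto the pacemaker while sparing cholinergic and electrical synapses. Keeping it present, apply 1 µM proctolin for 15 minutes, then wash for at least 30. Expect bursting to restart or strengthen. For a dose response, step tenfold from 1 nM instead.

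Measure PD burst frequency, duty cycle and spikes per burst over each condition's last two minutes, aiming for six to eight animals. Freeze proctolin aliquots beforehand, and allow one crab for practicing wells.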